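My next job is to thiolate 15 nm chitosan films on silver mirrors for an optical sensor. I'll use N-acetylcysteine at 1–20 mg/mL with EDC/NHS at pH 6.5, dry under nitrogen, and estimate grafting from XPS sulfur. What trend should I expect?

I'd be assigning everything retained to one recipient, which overcounts whenever there's a second. Growers overestimate manganese uptake that way, by crediting plants with all that leaves the nutrient solution. Silver binds thiols, so it could be my second recipient. Sulfur may go on climbing with no further grafting, and I'd favour too high a dose.

On gold, excess thiol apparently displaces the chitosan, so a sulfur spike can mean a stripped coating. On silver I can only suspect it. I'll check for thinning against a buffer-only mirror, together with a growing silver signal. On gold such changes precede detectable metal-bound sulfur, so its absence won't reassure me. I'll exclude anything with film loss or thiolate first, then take the lowest concentration where the 164 eV sulfur levels off.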